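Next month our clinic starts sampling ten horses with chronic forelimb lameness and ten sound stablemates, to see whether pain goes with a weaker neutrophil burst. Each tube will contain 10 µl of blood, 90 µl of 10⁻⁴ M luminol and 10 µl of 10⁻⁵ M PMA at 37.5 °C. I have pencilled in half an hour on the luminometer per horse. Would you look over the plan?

Change the booking to allow at least 90 minutes, with readings 5 minutes apart. Your mixture contains about 0.9 µM PMA, at which horse blood reaches maximum light output after roughly 50–60 minutes. Half-hour runs work for species such as pigs and bears, which peak at 10–15 minutes. Yours would finish during the rise, so a slow sample could pass for a suppressed one.

That timing is provisional, so test a few horses before the main series. If their signals have not clearly dropped by the end, keep recording and adopt the longer duration throughout.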